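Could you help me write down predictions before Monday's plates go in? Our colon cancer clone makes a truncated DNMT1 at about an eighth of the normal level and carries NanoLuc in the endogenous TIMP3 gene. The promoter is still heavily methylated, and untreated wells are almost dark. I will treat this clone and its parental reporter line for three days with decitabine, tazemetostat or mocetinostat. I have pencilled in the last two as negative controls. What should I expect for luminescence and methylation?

Take both off your list of negative controls. In your clone, each could raise luminescence roughly tenfold or more while leaving methylation unchanged. Scarce, truncated DNMT1 can maintain methylation yet leave a gene primed, probably because it recruits EZH2 and HDACs poorly. Dark wells cannot exclude this.

1. Record separate predictions for the two readouts. Decitabine should demethylate and induce most strongly. The other drugs should induce clearly without demethylating, with much weaker effects in the parent.
2. Run single-agent dose series in both lines for 72 hours, centring tazemetostat on 1 µM and mocetinostat on 300 nM.
3. Divide each treated signal by the same line's vehicle signal.
4. Bisulfite-sequence the TIMP3 promoter after each treatment.
5. Confirm with qPCR of several methylated genes and promoter ChIP. Look for H3K27me3 loss with tazemetostat and H3K27ac gain with mocetinostat, both greater in the clone.

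These expectations rest on one cell background and one allele, so your fold changes may differ. Restoring full-length DNMT1 would probe the recruitment explanation, which remains unproven.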